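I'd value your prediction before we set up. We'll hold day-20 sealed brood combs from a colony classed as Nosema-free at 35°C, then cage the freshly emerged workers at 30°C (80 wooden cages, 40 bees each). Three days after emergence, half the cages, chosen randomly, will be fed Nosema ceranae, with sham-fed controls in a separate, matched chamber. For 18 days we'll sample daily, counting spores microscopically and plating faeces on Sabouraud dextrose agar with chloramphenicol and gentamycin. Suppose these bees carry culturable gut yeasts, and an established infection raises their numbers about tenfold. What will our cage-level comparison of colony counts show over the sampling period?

Let's sketch log colony count against days after feeding. Randomisation starts both groups with similar yeast loads, and Nosema ceranae needs several days to multiply in the midgut, so we draw the lines together at first.

Could our controls become infected too? Emerging bees can swallow spores while chewing through cappings, and a negative colony test can miss a light infection. To erase the contrast, though, infection would have to establish in many control cages. A screened colony, incubator emergence and separate chambers make that unlikely, and our spore counts would reveal it.

We should also consider collection, because healthy caged bees tend to retain faeces. Scraping up droppings could select for sick bees and environmental growth, but expressing or dissecting rectal contents identically in both groups avoids that. If sampling is destructive, 40 bees allow only one or two per cage daily, and deaths will thin the final samples. Finally, the antibiotics should not hide the effect, since they suppress bacteria while sparing yeasts, and Nosema cannot itself grow on agar.

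We therefore expect similar counts for the first few days, followed by a rise in the infected cages relative to controls as spore loads climb. The gap should approach tenfold, or one log unit, roughly during the second week. Control counts may drift upward as faeces accumulate, so we compare the groups day by day, treating each cage as a repeatedly measured unit. Averaging all 18 days would understate the effect of established infection.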